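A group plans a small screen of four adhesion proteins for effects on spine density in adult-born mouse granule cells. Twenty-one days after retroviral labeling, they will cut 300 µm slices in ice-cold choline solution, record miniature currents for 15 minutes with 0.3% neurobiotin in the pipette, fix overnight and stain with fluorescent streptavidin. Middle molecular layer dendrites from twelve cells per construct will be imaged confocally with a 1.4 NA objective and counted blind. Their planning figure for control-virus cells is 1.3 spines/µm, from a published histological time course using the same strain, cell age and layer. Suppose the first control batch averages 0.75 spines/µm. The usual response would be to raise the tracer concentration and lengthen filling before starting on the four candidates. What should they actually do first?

The controls are about 42% below the planning figure, and faint filling could certainly hide thin spines. But 0.3% neurobiotin for 15 minutes is ordinarily adequate for a small granule cell, and nothing stated says the dendrites are dim. Strain, cell age and layer match. A 1.4 NA objective should do about as well as other light microscopy, although depth in a thick slice can cost resolution. Spine density climbs steeply around 21 days, but the nominal timing is the same, so I can't simply blame immaturity.

If they brightened the fills, finished the screen and later found it unrepeatable, the untested premise would be that a sliced, patched cell retains the spines it had in the animal. The histological figure presumably comes from tissue fixed intact. These cells are chilled, cut, incubated and dialyzed first. Chilling and recovery can remodel spines in either direction, while recording and pipette withdrawal can injure a young neuron. That is only a risk here, but longer filling could worsen it. Adhesion proteins might also change how well spines survive handling, so a shared control would not necessarily cancel it.

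Assuming the retrovirus carries the usual fluorescent cell fill, the existing slices offer a cheap test, because they should contain labeled neighbors that were never patched. If the viral label reveals spines that streptavidin misses on the same dendrite, filling really is the problem. If both channels give low counts but unpatched neighbors approach 1.3, recording is implicated. If everything is low, the cause lies in slicing, imaging or a benchmark that doesn't transfer to this lab.

I'm unsure of the cause, but fairly confident that changing the fill is premature. They should first count spines blind by the viral label in patched and unpatched control cells at matched depths, comparing these with the streptavidin counts. As a precaution, I would include a few perfusion-fixed control animals at 21 days, counted identically, before starting the four candidates.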